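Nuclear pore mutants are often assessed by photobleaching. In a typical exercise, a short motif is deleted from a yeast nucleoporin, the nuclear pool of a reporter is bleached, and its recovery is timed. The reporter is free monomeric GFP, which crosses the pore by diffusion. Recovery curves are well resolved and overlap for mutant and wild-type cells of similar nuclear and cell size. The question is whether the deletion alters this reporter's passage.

Normal transport can mislead when cargo relies on a recycled carrier, because surplus carrier may cover a defect. Such cases call for lowering the carrier and checking whether it is trapped. Free GFP, however, crosses without a carrier, so there is no surplus to remove, and the ordinary comparison is valid. Fit the recovery curves, compare rate constants across independent cultures, and give the difference with its confidence interval. If the rates agree, conclude that the deletion has no detectable effect on passive passage of GFP.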